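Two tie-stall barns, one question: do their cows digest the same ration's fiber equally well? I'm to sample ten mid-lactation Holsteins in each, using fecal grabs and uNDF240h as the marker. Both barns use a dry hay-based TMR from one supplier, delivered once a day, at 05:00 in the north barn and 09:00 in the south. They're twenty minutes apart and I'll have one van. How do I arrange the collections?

These two systems start their days at different times. Where a rhythm is set by an event, equal clock times needn't be equal stages of the rhythm. A tidy visiting schedule can then create a difference between sites, and repeating the visits only makes it look more secure.

The event here is feed delivery, and the rhythm is in fecal marker concentration, probably a result of digesta moving irregularly as cows eat and ruminate. If I did both barns around noon, north would be at hour 7, close to its daily mean, and south at hour 3, still marker-poor. South's calculated digestibility would come out lower, and I might send someone hunting for a management problem that doesn't exist.

I'll count from each barn's own delivery. With morning feeding of a dry TMR, uNDF240h and the resulting fiber digestibility tend to sag during hours 0–4 and top out near hour 12, while hour 8 should be a fair stand-in for the day. That puts me in the north barn at 13:00 and the south at 17:00, for three days, which is easy with one van. The evidence for that hour is slim, so I'll state it in the report. If afternoons are unavailable, I'll average hours 12 and 24 instead, visiting north at 17:00 and 05:00, and south at 21:00 and 09:00.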